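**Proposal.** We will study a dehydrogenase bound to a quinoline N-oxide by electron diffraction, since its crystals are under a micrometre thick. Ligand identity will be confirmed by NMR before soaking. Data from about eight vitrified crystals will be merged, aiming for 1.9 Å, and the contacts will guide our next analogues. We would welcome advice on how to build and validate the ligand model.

**Review.** Between your identity check and your result lies a step with ample energy to break bonds. Such steps act on any susceptible group, whatever their intended purpose, and the products can resemble the original closely enough to escape notice. Synthetic chemists see this when hydrochloric acid, used to strip a protecting group, also replaces bromine with chlorine on an electron-rich ring while leaving the proton NMR pattern much the same.

Your susceptible group is the N-oxide. In synchrotron structures its oxygen can move to a ring carbon, probably through radiation chemistry, with the 2-quolone the expected product. I don't know that electrons do the same, but I would check. Otherwise, you could design analogues around contacts belonging to a compound made in the microscope.

Please specify that connectivity will be read from the data, since NMR vouches only for the stock. Calculate a map omitting the ligand and nearby waters, rule out a reversed pose, and locate the oxygen. If migration is plausible, refine both isomers under identical settings with their own restraints. Where completeness allows, merge early and late frames separately: growth of the new site would implicate the beam, although no change would be inconclusive. Deposit the observed species, report the supplied one, and base no potency argument on a migrated oxygen.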